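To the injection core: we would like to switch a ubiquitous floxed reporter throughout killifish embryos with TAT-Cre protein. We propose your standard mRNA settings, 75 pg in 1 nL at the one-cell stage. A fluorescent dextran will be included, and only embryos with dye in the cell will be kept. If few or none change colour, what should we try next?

Missed injections would be the usual suspect, but your dextran selection takes care of those.

Our settings, though, assume a cargo that keeps generating protein after delivery. Cargo that is already protein gets no reinforcement, so it can run short at the same mass. This probably accounts for TAT-Cre doing nothing visible at 75 pg in zebrafish. We suspect that killifish would also be underdosed, and a blank result could cost you a perfectly good line.

Try more protein before changing anything else. The zebrafish benchmark is 1 ng, from 1 nL at 1 µg/µL, with about two thirds of carriers ending up healthy and converted throughout. Mosaics predominate at half that amount, and damage is clear at ten times it. As we have no killifish figure, please request 0.5, 1, 2 and 5 ng, plus a dextran-only group. We would proceed with whichever gives the most normal embryos showing uniform new colour and none of the old.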